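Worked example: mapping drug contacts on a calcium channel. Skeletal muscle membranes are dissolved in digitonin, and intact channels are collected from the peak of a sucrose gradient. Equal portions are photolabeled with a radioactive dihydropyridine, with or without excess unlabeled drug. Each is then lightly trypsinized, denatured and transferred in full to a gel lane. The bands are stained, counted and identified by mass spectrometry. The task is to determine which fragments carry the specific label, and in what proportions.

The order of operations determines whether these lanes represent the whole channel. When cleavage precedes a detergent gradient, a labeled piece may separate from the complex with little effect on sedimentation, and sampling only the peak would miss it. Here the gradient served to purify intact protein. Cleavage came afterward, and all its products reached the gel. The lanes can therefore be interpreted directly.

First, obtain each fragment's specific counts by taking the difference between the two matched lanes. Its share is that value divided by the specific counts in all channel fragments. To express labeling per unit protein mass instead, calculate the ratio of label to stain without competitor and subtract the corresponding ratio with competitor.

Next, align labeled and unlabeled fragments on the channel sequence, treating a large fragment and its smaller derivatives as one family. Allow for uncertainty wherever a boundary rests on apparent molecular weight. Label in two distant regions need not indicate two binding sites, because the folded protein may bring both into one pocket.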